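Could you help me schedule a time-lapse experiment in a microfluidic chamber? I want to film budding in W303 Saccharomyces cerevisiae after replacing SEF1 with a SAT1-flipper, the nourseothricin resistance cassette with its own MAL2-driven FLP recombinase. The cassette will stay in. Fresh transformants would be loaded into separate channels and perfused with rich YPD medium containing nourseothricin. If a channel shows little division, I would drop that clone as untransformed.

That rule would cost you real mutants. W303 carrying this cassette at SEF1 grows poorly in nourseothricin broth, although it grows on nourseothricin agar. Propagate candidates on YPD plates with 10 or 75 µg/mL drug, whichever stops the parent, and identify them by PCR.

Before booking the microscope, inoculate clone and parent equally into YPD containing 0, 10 and 75 µg/mL, and streak matching plates. Read turbidity the next day and plates after two to three days. Perfuse drug only at a dose where the clone thrives in liquid and the parent stops. Otherwise, postpone filming and keep the clone on agar.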